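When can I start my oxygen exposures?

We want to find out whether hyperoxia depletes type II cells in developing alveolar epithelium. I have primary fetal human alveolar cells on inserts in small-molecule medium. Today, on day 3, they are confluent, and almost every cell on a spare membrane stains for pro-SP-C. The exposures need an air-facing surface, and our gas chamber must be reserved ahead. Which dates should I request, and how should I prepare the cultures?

Best answer: Most people would air-lift at confluence, but here that leaves fewer type II cells and makes any loss harder to detect. A type I-like sheet forms first. Type II cells build up afterward, more successfully under liquid, while air is useful for maturing them. Reserve the chamber for days 21–28.

Your stain does not show that they are already present. Nearly all these immature cells carry pro-SP-C and SP-B alongside podoplanin and aquaporin 5. Use HTII-280 for type II cells and HTI-56 for type I.

1. Check that you plated 50,000–60,000 cells/cm² on growth factor-reduced Matrigel. Feed every two to three days throughout with medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide.
2. Keep liquid above and below the membrane until day 14. This is the step that matters most.
3. Stain submerged spares on days 3, 7, 14, and 21. Calculate 100 × HTII-280+ cells / total nuclei, expecting a plateau around 10%. Adjust the lift to your lot's plateau, since the share tends to fall by the third week under liquid.
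4. Take off the apical medium and feed from below for 7–14 days. If the chamber is only free earlier, a week submerged and a week in air is workable.
5. Confirm maturation with junction imaging and phosphatidylcholine. Include inserts of the same age that were lifted early or never lifted, to distinguish air effects from aging. Any claim about secretion needs apical washes.
6. Expose matched inserts to high or normal oxygen. Report positive cells per area as well as percentages, because the death of neighboring cells can mask type II loss.

The evidence for these dates is narrow and may not carry over to other cell sources or media. Your early-lift controls will show how much the wait gains you.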